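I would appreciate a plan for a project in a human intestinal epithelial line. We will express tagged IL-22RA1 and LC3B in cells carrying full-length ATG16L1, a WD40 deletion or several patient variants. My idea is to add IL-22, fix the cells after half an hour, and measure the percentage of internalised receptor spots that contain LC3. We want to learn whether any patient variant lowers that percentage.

Stimulating with cytokine and then fixing is the standard approach, but it may leave too little overlap to compare. That happens with IL-10RB in engineered mouse fibroblasts, where bafilomycin A1 pretreatment brings out substantial overlap that is lower without the WD40 domain. The benefit is untested for your receptor, so begin with just your two controls.

Give each one IL-22, bafilomycin, or both. Try 75–100 nM drug for one to two hours, and keep it on during your usual stimulation. Count all receptor vesicles per cell, calculate the share bearing LC3, and estimate chance by sliding one channel sideways. Should the drug alone match the combination for double-positive vesicles per cell, the overlap cannot be assigned to IL-22.

If IL-22 alone separates the controls, keep your original protocol. If no treatment does, hold back the variants and revise the assay. If only the combination works, pretreat every line and report (variant − deletion)/(full-length − deletion) as overlap under bafilomycin.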